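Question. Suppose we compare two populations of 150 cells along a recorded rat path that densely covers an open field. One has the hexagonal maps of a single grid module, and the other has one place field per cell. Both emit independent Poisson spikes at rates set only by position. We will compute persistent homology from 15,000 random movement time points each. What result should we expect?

Model answer. Poor coverage could leave false holes, but this path covers the arena densely.

Two populations share one sampling rule, and a common setting can handicap a candidate whose best conditions lie elsewhere. That happens when real grid cells face a Poisson model: random points weaken the recorded torus and favour the simulated one. Such comparisons need both random and highest-activity selection, with an oscillating control.

The handicap requires a dataset that shows its structure mainly at high activity, as recordings do. Here only the path is recorded. All spikes come from non-oscillating Poisson models, for which random sampling works well.

Proceed as planned. Expect the grid population to give two long H1 bars and one long H2 bar, the loops and cavity of a torus. The place population, which maps a bounded sheet, should lack that signature.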